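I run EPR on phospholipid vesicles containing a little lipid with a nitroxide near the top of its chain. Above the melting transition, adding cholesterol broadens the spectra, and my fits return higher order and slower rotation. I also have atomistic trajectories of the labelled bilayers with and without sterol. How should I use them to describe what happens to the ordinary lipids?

Measure the ordinary lipids directly, treating order and time as separate unknowns. In simulated fluid DPPC, expect cholesterol to order the upper chain strongly while barely changing its correlation time, even when the label slows about twofold. Borrowing the label's slowdown exaggerates the effect. A cone model with fixed diffusion errs the other way, predicting faster relaxation.

1. Build unit axes from the cross product of the nitroxide's two N–C bonds and from that of the host's two C–H bonds at the matching sn-2 carbon. One C–H bond is not equivalent.
2. Average C(t) = ⟨P2(u(0)·u(t))⟩ over molecules and origins, where P2(x) = (3x² − 1)/2.
3. Confirm a plateau, then fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².
4. Report S and wτ1 + (1 − w)τ2 for each species, composition and temperature.
5. Predict spectra from the trajectories, adding probes until the line shapes converge, and compare them with yours.

Findings differ between laboratories, so check your host times against NMR relaxation.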